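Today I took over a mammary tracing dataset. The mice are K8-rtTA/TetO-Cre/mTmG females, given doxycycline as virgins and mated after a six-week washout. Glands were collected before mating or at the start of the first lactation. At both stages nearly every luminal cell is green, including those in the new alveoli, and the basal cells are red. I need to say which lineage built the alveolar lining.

Could pregnancy have created this label? That worry applies to K14-rtTA/TetO-Cre, which can produce small luminal clones without doxycycline, so those clones must exceed a stage-matched, never-induced background. But my driver is K8-rtTA, which has shown no detectable leak in a first pregnancy, and these luminal cells were already green before mating. I'll read the label as inherited. I'll calculate green luminal cells over total luminal cells per mouse, keeping ducts and alveoli separate, and compare the stages. A steady fraction supports a lining built by existing luminal cells.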